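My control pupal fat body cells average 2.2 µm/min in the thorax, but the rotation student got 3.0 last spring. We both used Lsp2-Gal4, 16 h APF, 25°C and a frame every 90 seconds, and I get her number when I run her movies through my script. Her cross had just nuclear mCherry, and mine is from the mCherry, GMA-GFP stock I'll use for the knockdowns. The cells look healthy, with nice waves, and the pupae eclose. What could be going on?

My best bet is that GMA-GFP is slowing the cells. With Lsp2-Gal4 it can alter their speed while the actin looks normal, so healthy waves and eclosion don't clear it. Your reanalysis rules out the script, and her 3.0 is typical for the thorax at that frame interval.

1. GMA binds F-actin, though how it affects speed is unknown and expression level may contribute. Check whether GFP-bright cells are slower within each pupa, though a flat relationship won't exclude it. The fix is LifeAct-GFP, which has little apparent effect on speed in these cells. Avoid Utrophin-GFP, which slows them. If you must keep GMA, try a weaker insertion or one copy if you now have two.
2. The stock may carry a slower background. If so, backcross it for five or six generations, or keep every comparison within that background.
3. Conditions may have shifted since spring, including food, staging, coverslip pressure or stage temperature. Adding a GFP channel also adds blue light. Stage from white prepupae, measure the temperature at the sample and minimise exposure.

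The quickest way to separate these is to repeat her cross alongside yours, imaging both on the same days with only the red channel. Aim for eight to ten pupae each, or about 20 to resolve smaller differences, and treat the pupa as the replicate. If hers gives 3.0 and yours 2.2, it's the genotype. If both give 2.2, look at conditions or handling, and if both give 3.0, blame the GFP illumination. Adding a cross with mCherry plus UAS-mCD8-GFP matches the UAS number, and normal speed there points to GMA or its background. Include mCherry plus LifeAct-GFP too, since your insertion may not be inert. While the crosses develop, compare per-pupa means in the existing movies to check that the gap exceeds normal scatter.

Settle this before starting the knockdowns, because a reporter bias this large could mask or exaggerate actin phenotypes. If GMA is responsible, rebuild the stock with LifeAct-GFP, or measure speed with nuclear mCherry alone and keep GMA for the waves. At the least, confirm key hits without it. Compare knockdowns with a control RNAi from the same library crossed to your stock, so that Gal4 dilution is matched too.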